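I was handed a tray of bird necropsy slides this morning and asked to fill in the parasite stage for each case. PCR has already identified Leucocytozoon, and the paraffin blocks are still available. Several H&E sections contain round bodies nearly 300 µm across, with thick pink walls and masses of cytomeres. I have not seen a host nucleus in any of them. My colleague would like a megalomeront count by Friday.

Before counting, I need to know what those walls are. Ordinary meronts crowded into a blood vessel can look like one encapsulated megalomeront. I will stain adjacent sections for alpha-smooth muscle actin, then look for a cellular lining, erythrocytes inside an intact wall, and vascular branches. Actin alone won't settle it, because capsule myofibroblasts can label too. Where labeling and anatomy agree, I will write "intravascular meront cluster." A megalomeront needs one enlarged host cell with its enlarged nucleus. Everything else stays undetermined. These criteria are barely tested, so I will check several levels.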